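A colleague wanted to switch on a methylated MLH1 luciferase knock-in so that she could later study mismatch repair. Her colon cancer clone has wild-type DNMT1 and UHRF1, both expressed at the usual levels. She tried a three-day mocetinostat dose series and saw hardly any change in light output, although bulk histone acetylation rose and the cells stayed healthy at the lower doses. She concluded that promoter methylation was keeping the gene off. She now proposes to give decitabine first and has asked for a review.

Her reading is sound, and she should proceed.

The point to check before equating dense methylation with firm silencing is the state of DNMT1. Where the protein is truncated and in short supply, a gene can keep its methylation and still respond strongly to a class I HDAC or EZH2 inhibitor alone. Poor recruitment of repressors by the shortened protein is a likely but unproven explanation. Her clone makes ordinary amounts of wild-type DNMT1, so there is no such reason to expect single-agent sensitivity. The rise in acetylation shows that mocetinostat reached its targets, and a nearly flat reporter is the normal response. In cells like hers, demethylation generally has to precede reactivation.

The follow-up can be conventional.

1. Plate the cells at a density that allows continued division, because decitabine must be incorporated during DNA replication.
2. Titrate decitabine over 72 hours, replacing it daily because it is unstable in medium. Select a dose that leaves most cells viable.
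3. Set up four arms: vehicle, decitabine alone, mocetinostat alone, and decitabine followed by mocetinostat. Use a mocetinostat dose that her cells tolerated, and match the solvent and harvest time across arms.
4. Measure luminescence, adjust for viable cell number, and divide by the vehicle value. Compare the sequential arm with decitabine alone to see what HDAC inhibition adds.
5. Bisulfite-sequence the promoter to confirm methylation loss in the decitabine arms.
6. Check MLH1 transcript and protein before starting the repair assays, since those assays depend on the gene product itself.

She should expect decitabine to produce some expression, which mocetinostat may then increase. The size of that increase depends on the locus and the clone, so she should choose her final schedule from her own measurements.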